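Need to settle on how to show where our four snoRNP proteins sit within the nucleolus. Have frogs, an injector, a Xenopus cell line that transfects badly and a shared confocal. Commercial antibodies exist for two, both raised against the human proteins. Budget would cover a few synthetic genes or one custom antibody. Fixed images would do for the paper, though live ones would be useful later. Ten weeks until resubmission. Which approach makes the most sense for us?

I'd buy the four Xenopus coding sequences as GFP fusions and inject their mRNAs into oocytes, piloting embryos alongside for stable core subunits. Oocyte nucleoli are large enough to resolve subcompartments, and you get live imaging too. Gar1 and Nhp2 accumulate there, but dyskerin and Nop10 may not, probably because assembled cores rarely exchange. Start dyskerin in embryos, and let the pilot decide for other core subunits.

If money is short, clone some by RT-PCR. A custom antibody covers one protein and could take all ten weeks.

Inject oocytes with about 1 to 10 ng, with red fibrillarin or NPM1 RNA as a landmark, wait one to two days, and image nuclei isolated under oil. For embryos, try 100 to 500 pg at the one- or two-cell stage and image after gastrulation. Use the lowest visible dose, since excess protein can spill into other compartments, and repeat in three frogs.

Allow three weeks for constructs and four for imaging, leaving time to move a troublesome tag. Meanwhile, if the human immunogens are well conserved, try those antibodies on frog blots and nuclear spreads for endogenous confirmation.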